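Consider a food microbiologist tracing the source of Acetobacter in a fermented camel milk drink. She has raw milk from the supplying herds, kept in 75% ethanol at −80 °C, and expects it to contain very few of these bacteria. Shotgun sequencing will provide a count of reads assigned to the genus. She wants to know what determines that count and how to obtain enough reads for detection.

The usual approach is to sequence total DNA, but reads sample DNA roughly by mass, and a camel cell holds about a thousand times as much as a bacterium.

Let T, H and B be the target, host and other DNA masses. The target's share is f = T/(T + H + B). Selective host lysis and digestion retain fractions t, h and b, while reagents add C:

f′ = tT/(tT + hH + bB + C).

While host DNA dominates, the gain is approximately t/h. Ethanol damage may lower t, but enrichment persists provided h is much smaller. Depletion can indeed work in ethanol-stored milk, so begin there: pellet, remove the ethanol, resuspend in PBS and complete HostZERO depletion before bead beating.

Because support extends to only one species and kit, measure both shares for Acetobacter using split samples, including unspiked milk and milk spiked before preservation. Retain depletion if f′ clearly exceeds both f and background. Sequencing N reads should then yield Nf′ target reads.

As the denominator shrinks, C also gains weight. Sequence each kit's blanks before believing any enrichment of families such as Pseudomonadaceae.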